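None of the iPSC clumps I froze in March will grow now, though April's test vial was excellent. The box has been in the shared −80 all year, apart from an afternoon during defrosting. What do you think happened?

Most likely they deteriorated in storage. April's vial shows that the freeze worked, but −80°C is too warm to hold iPSCs reliably for many months.

- The defrost is my first suspect if the box sat on the bench or at −20°C. Ice recrystallizes and damages cells without any visible thaw, so ask where it went.
- Months at −80°C with frequent door openings could do it alone, even if the box spent that afternoon on dry ice.
- A change in medium, matrix or thawing technique is less likely, but fixable. Thaw a good nitrogen-stored iPSC vial with the same reagents before using more of yours. If it grows, blame storage.

For a rescue, thaw two or three vials of the same line quickly, dilute dropwise, spin gently and pool into one small well with fresh matrix or feeders. Keep the clumps intact and use 10 µM Y-27632 or CEPT for the first 24 to 48 hours. Keep feeding for two to three weeks, since one colony is enough, and check the karyotype and identity of anything you recover. If nothing appears, look for descendants of April's thaw or request the line from its source.

Next time, move vials to liquid nitrogen or a −150°C freezer within a few days, carrying them on dry ice, and split the batch between two locations.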